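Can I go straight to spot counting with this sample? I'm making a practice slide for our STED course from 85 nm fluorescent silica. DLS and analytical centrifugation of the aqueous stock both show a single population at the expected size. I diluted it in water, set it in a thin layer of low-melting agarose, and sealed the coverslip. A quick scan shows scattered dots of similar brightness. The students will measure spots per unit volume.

Yes, go ahead. Good sizing results become misleading when silica is incubated with cells in serum-free medium, because large agglomerates can grow on the membranes, swamp the detector, and prevent segmentation. Your slide holds only particles in gel, so there are no cell surfaces for that to happen on and no reason to add serum. The evenly bright dots fit your sizing data. Have the students record stacks, deconvolve, threshold by Otsu's method, split neighbours by watershed, and divide the spot count by the imaged volume.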